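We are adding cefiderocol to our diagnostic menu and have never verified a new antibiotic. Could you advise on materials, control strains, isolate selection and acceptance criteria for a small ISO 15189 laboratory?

I would verify disc diffusion and refer uncertain results for broth microdilution in iron-depleted medium. Also refer resistant results in Enterobacterales with NDM or another metallo-beta-lactamase, as discs can falsely call these resistant even below the area of technical uncertainty (ATU). An unmodified standard method needs only verification, which should take about a month. The following assumes you use EUCAST.

1. Write the plan first, stating the species covered, breakpoint version and acceptance criteria. Enterobacterales and Pseudomonas aeruginosa are a sensible starting scope.

2. Obtain 30 µg discs and ordinary unsupplemented Mueller-Hinton agar, ideally two lots. Check EUCAST's cefiderocol warnings before buying, as performance varies by manufacturer. Use a 0.5 McFarland inoculum and incubate at 35 ± 1°C in air for 18 ± 2 hours.

3. Use E. coli ATCC 25922 and P. aeruginosa ATCC 27853 as controls. Test each in triplicate on five days, with separate suspensions and at least two operators.

4. Collect about 30 isolates with reference MICs, at least a third resistant. Include NDM, KPC and OXA-48 producers, around ten P. aeruginosa and a few near the breakpoint. Add several local NDM Klebsiella that are susceptible by MIC, since false resistance may depend on your discs, agar and strains. Your reference laboratory, past EQA samples and EUCAST's cefiderocol panel are good sources. Request resistant isolates early, as they are the hardest to find.

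5. Have two people read the zones blind, following the reading guide on colonies within zones. Check purity every time.

6. Accept at least 95% of control readings in range, with means ideally within 1 mm of target, and at least 90% categorical agreement. With so few isolates, allow no unexplained false susceptible result and at most one false resistant. Decide beforehand to analyse ATU zones and metallo-beta-lactamase producers separately.

7. Repeat discrepancies from fresh subcultures and refer any that persist. If zones are consistently shifted, try another agar or disc brand, and send testing out meanwhile.

Before going live, record staff competency, reporting rules, ongoing QC and EQA, and check whether your accredited scope needs extending. Report referred results as pending until the MIC is back. Freeze one resistant isolate for checking new lots, since susceptible controls can miss problems near the breakpoint.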